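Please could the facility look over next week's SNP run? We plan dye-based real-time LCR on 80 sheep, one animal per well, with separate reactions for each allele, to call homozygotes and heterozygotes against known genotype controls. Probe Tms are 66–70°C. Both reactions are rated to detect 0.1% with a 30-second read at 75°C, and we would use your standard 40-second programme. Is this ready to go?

Our programme does keep the enzyme active for longer during measurement, which can add erroneous product for later cycles to amplify. In LCR, the ligase probably joins briefly bound probes even above their Tms, and ten more seconds can lift the detection limit about threefold. That may well happen in your run.

To change an answer, however, the background has to approach the true signal, as it does with a rare allele in a pool. Each of your wells represents one sheep, so an allele is absent, or present at 50% or 100%. A limit near 0.3% would still be over a hundredfold below a heterozygote. Send the plates as planned, and we will run the standard programme and call genotypes against your controls.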